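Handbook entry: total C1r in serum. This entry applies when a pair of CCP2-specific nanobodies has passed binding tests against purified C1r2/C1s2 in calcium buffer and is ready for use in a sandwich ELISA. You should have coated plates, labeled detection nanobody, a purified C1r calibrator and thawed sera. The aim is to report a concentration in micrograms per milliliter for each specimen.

A quick run in routine diluent could label normal serum C1r-deficient, probably because intact C1 shields the epitopes.

1. Put 5 mM EDTA and no calcium in the diluent, because calcium holds C1 together. Binding to tetramer, which lacks C1q, does not guarantee access.
2. Dilute sera 1:100 and onward in it, because dilution alone may leave C1r undetectable.
3. Treat calibrators identically so that their readings are comparable.
4. Also test serum and calibrator without EDTA, because the supporting evidence is slim. An EDTA benefit restricted to serum supports unmasking.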